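It is tempting to conclude that speakers correct their vowels without listening, if corrections continue when software is set to erase vowel variation from their headphones. Yet much of the variation can still come through, probably because of tracking and filtering errors. Whenever a nominal zero goes unmeasured, its remainder may be attributed to something else.

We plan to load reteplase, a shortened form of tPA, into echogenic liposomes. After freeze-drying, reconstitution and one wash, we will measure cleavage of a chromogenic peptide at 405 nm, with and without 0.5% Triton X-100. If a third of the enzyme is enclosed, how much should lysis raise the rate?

Arithmetic says by half, provided that the membrane silences its contents. Like the software setting, however, it may pass more than intended. The intact rate would then be high, the rise small or absent, and loading underestimated.

With full-length tPA, such liposomes can let enclosed enzyme cleave small substrates while excluding the protein inhibitor PAI-1. Laboratories disagree about how much lysis adds, so for reteplase this is a suspicion to test. Prepare four tubes containing liposomes with buffer, PAI-1, Triton, or Triton followed by PAI-1. Start at a fourfold molar excess of inhibitor for five minutes, and increase it until the rate levels off and free reteplase is almost silent. If activity persists with PAI-1 alone and collapses with both additions, the inhibitor has worked. Divide that persistent rate by the buffer tube's rate to estimate the enclosed share.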